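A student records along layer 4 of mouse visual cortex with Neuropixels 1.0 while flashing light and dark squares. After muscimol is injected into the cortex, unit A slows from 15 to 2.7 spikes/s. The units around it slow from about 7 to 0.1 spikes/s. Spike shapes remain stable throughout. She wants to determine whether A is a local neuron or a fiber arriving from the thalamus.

**Does A's steep decline make it cortical?**

No. Thalamic axons can also drop roughly 80%. A retains 2.7/15, or 18%, amid nearly silent cells, which suggests thalamic origin.

**What should she examine next?**

She should inspect its multichannel average for a brief spike followed by a slower peak, exceeding 1 ms and spreading past 10 channels.

**What would confirm its identity?**

Silencing the visual thalamus with tetrodotoxin (100 nL, 100 µM) should stop A. Since muscimol findings differ among laboratories, she should verify this herself.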